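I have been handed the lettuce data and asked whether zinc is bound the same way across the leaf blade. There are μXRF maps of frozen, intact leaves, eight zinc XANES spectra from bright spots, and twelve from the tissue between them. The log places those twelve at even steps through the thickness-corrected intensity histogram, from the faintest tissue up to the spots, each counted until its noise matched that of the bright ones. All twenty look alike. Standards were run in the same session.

A microbeam yields a usable spectrum only where it meets enough metal for the counting time. That makes me ask what "between the spots" means here. If the operator had kept whichever positions gave a quick, clean scan, they could all be moderately enriched. Their resemblance to the spots would then tell me nothing about dilute tissue, which might hold most of the zinc on another ligand. I would need bulk XANES before describing the blade.

The log settles this, though. The twelve positions run right down to the faintest tissue, and the weak ones got the time they needed. The concentrations holding the zinc have been sampled, so I can take the agreement at face value.

I will do the ordinary analysis. First I will put all twenty spectra on one energy calibration and normalize them alike. Then I will fit them with the same standards and compare the two groups. If the fractions agree within fitting uncertainty, I will report no detectable difference in zinc binding across the mapped blade.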